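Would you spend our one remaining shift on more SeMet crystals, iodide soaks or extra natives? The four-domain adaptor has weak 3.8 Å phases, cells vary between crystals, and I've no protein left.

I would spend it mostly on natives, chosen to have different cells, and use them for cross-crystal averaging. With no protein left, the variation you already have is your best asset, because it can improve weak phases without a new derivative. It also makes the alternatives harder, since small selenium signals merge poorly across non-isomorphous crystals, and iodide may ruin irreplaceable crystals while giving only weak sites at this resolution.

Before the shift, cluster your existing data with BLEND or xia2.multiplex and try averaging in DMMULTI, with a separate mask and operators for each domain if you can distinguish them. Start with a partner close in cell to the phased crystal, since a much shrunken cell can mean domain movements that crude masks and operators cannot follow. Also try placing AlphaFold domains by molecular replacement or into the current map, then running MR-SAD. These trials will show whether you most need better starting phases, more diverse cells or higher resolution.

At the beamline, screen everything and collect the best diffractor first, since one set near 3 Å could change the project. If its cell is very different, reach it after the first averaging, by molecular replacement with each domain's improved density. Then aim for three to five complete sets whose cells differ by about 1 to 3% or more, processing as you go. Include one only 1 to 2% from the phased crystal, even if it stops near 4 Å. Take 180 to 360 degrees at a modest dose, and keep the low-resolution reflections. If the cells bunch together, dehydrate a few spare crystals by raising the precipitant 5 to 10 percentage points in steps. Merge only within clusters.

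I would switch to SeMet if you already have those crystals and the present map shows no believable solvent boundary or domain positions, because averaging needs somewhere to start. Collect at the selenium peak with low dose, high multiplicity and inverse-beam wedges. If they diffract as well as the natives, favour them anyway, since they provide both anomalous signal and amplitudes for averaging.

Leave iodide for two or three expendable crystals at the end. Try 0.25 to 0.5 M sodium iodide in cryoprotectant for 30 to 60 seconds and collect near 1.8 Å wavelength. Even a soak that gives no sites may shift the cell enough to be useful.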